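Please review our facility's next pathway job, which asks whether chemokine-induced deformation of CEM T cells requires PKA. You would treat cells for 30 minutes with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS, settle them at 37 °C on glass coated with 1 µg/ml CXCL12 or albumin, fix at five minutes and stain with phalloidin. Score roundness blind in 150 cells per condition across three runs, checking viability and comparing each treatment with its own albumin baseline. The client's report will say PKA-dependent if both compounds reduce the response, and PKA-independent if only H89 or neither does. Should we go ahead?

My main worry is what a negative result would let us tell the client. H89 inhibits other kinases that control shape, including ROCK, so I agree that an effect of H89 alone cannot establish PKA dependence. But calling that outcome independence assumes that Rp-8-CPT-cAMPS reached PKA and kept it off.

The analogue has to cross the membrane, occupy the regulatory subunits and compete with whatever cAMP the cells make on contact. A bath concentration of 200 µM is reasonable, but does not tell me how much gets inside in 30 minutes. Both compounds are also reversible and could leak out if the cells settle in fresh medium. I cannot say that inhibition will be incomplete, but if it were, I would see healthy, normally deforming cells in all three runs and could report the wrong answer.

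I also wonder about round cells washing away during staining, which would enrich the coverslip for responders. That could shrink an effect, though a large selective loss should be apparent as sparse coverslips during scoring. Toxicity and changes in resting shape concern me less, because viability and the matched albumin baselines cover them. Failed inhibition is the problem that would leave no visible sign.

I would go ahead, keeping each compound in the medium until fixation and adding a parallel blot for VASP Ser157 phosphorylation under the same conditions, with and without a modest forskolin challenge. If both compounds reduce deformation, I will report support for PKA dependence. I will report independence only if deformation persists while the analogue demonstrably suppresses PKA signalling. If it does not suppress that signal, the report should say inconclusive.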